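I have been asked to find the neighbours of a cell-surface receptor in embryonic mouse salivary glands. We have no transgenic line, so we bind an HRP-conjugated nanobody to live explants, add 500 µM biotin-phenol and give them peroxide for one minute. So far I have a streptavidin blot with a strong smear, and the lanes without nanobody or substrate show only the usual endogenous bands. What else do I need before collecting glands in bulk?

I need to see where that biotin sits. At this dose, surplus radicals could label basement membrane micrometres from the receptor more strongly than its neighbours. My controls would still be clean, since distant labelling also needs enzyme and substrate. I'll co-stain receptor and biotin through the whole gland, examining cells far from matrix. Then I'll try 50, 40, 20 and 10 µM, or quench at 15 seconds, until the two stains coincide. Those values are only starting guesses for glands, and any new preparation or compartment gets its own series.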